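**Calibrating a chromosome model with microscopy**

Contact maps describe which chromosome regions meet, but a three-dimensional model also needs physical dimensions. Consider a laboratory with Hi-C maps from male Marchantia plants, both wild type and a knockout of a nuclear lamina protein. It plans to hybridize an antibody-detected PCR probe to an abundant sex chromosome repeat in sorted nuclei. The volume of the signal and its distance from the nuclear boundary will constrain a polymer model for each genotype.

The important detail is that half the measurements must come from a lamina mutant. Formaldehyde fixation that gives good FISH signals in wild type can leave such nuclei blank, even at a high-copy repeat. Fixing harder to protect them risks making this worse. If only the most compact loci remain visible, the model will be fitted to an unrepresentative minority and will understate the change.

Begin with **0.1% formaldehyde for both genotypes**, and proceed as follows.

1. Calculate the stock required as final volume × desired concentration / stock concentration. For 32 mL, use 200 µL of 16% stock. A conventional first treatment is thirty minutes under vacuum.
2. Prepare parallel samples at 0.3% and 1%, keeping time and temperature unchanged. Include the mutant at every concentration, since wild type alone cannot reveal the problem.
3. Sort, hybridize and record the proportion of intact nuclei with signal, whether bright or diffuse. Adopt a single concentration that preserves DAPI outlines and gives high, similar detection in both genotypes.
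4. Investigate a blank mutant on chromosome spreads fixed in 3:1 ethanol and acetic acid. A positive spread establishes that the target is present and points to preparation, so reduce the formaldehyde.
5. Verify that wild type retains its usual pattern. Also compare nuclear size and shape before and after hybridization, because light fixation could permit damage in the mutant alone.
6. Supply the model only with volumes and distances from samples fixed alike, and state their detection rates.

The starting concentration rests on qualitative evidence for one repeat in Marchantia and may not be optimal. Impaired denaturation and restricted probe access are possible but untested explanations. Other loci and species require their own pilots, and directly labelled oligos may tolerate more fixation.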